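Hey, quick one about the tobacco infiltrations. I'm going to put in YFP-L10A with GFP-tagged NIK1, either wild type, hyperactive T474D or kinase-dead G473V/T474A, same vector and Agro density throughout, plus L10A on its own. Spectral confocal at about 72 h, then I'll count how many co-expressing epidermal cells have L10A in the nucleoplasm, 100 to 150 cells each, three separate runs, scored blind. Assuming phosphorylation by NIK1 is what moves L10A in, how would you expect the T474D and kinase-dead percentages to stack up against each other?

Let's first ask whether L10A could fill the nucleus without help. The YFP fusion is roughly 50 kDa, small enough to leak in over three days, and overexpression may exceed what ribosomes can absorb. That could raise the baseline, but it would hide the effect only if nearly every cell scored positive already. The L10A-only leaves will show us that.

Could kinase amounts decide the ranking? With matched vector and Agro density, point mutants might plausibly differ by roughly two- or threefold, whereas their activities should differ far more. Extra dead kinase still can't phosphorylate anything, so T474D would have to be nearly absent to lose its advantage, and we are scoring only cells with visible GFP. Abundance matters more for the closer comparison with wild type.

Phosphorylation and import take roughly minutes to hours, so 72 hours is ample. With 100 to 150 cells, counting error is about four or five percentage points per run, small enough to resolve a substantial shift.

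We should expect a clearly higher percentage with T474D than with kinase-dead NIK1. Kinase-dead should sit near L10A alone, or slightly below if it interferes with endogenous signalling, and wild type will probably fall between the two mutants.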